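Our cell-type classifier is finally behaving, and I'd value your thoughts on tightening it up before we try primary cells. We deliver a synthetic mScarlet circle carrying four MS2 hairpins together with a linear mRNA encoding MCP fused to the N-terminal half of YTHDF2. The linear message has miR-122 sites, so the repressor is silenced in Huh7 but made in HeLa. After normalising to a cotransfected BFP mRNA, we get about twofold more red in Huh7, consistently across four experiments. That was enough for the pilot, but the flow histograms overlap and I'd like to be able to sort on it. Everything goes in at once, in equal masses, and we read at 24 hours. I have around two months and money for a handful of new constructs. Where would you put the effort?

I'd put the effort into a stronger effector first, then timing and dose. YTHDF2 tends to repress circles only modestly, so twofold may be near its limit. Tethered CNOT7 or DCP1A can lower a synthetic circle's output about tenfold, even though it has no tail or cap. Order both now, and check them with your IRES and a hairpin-free circle, as that strength may not carry over.

While you wait, spend the first two weeks with existing reagents. The circle starts making stable mScarlet before HeLa has built up any repressor, which adds background at 24 hours. Give the repressor mRNA a six-hour head start, try repressor to circle molar ratios of 1, 3 and 10 by lowering the circle, and read at 24 and 48 hours. Compare each line with its own no-repressor control, since IRES activity differs between cells. Weak repression in HeLa means the off state needs work, whereas lost signal in Huh7 means the repressor is escaping miR-122, which a miR-122 inhibitor should confirm.

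These are the constructs, in priority order:

- Make MCP-CNOT7 and MCP-DCP1A mRNAs with your miR-122 sites. Repeat the titration in both lines, since a stronger repressor makes leak in Huh7 more costly.
- Make a circle with a PEST degron on mScarlet, so that early protein clears. You will lose brightness, but this could preserve single-step delivery.
- Make a repressor with three or four fully complementary miR-122 sites, including one in the 5′ UTR, if Huh7 shows leak. This should let you use more repressor.
- Try a circle with eight to twelve MS2 hairpins, kept clear of the IRES, if HeLa repression plateaus. Check that it still circularises well.
- If both new effectors disappoint, test MCP fused to the SMG6 PIN nuclease domain for direct cleavage.

Keep BFP in the same complexes as the circle, and sort on a diagonal gate of red against blue, excluding weakly transfected cells. Try that on your existing files now, because delivery variation may explain much of the overlap. Sequential transfection can also leave some HeLa cells with reporter but no repressor, so favour codelivery if the degron performs comparably.

Reserve the last three weeks for sorting mixtures with one line dye-labelled, measuring purity and recovery. I'd aim for about tenfold separation. Before moving to primary cells, use modified linear mRNAs and remove dsRNA, as innate sensing could suppress both colours.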